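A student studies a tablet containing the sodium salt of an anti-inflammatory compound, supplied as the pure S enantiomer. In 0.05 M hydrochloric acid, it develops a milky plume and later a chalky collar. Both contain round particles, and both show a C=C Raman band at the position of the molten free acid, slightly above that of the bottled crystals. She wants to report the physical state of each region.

**Question 1. What do her observations establish?**

They argue against the bottled form and leave the physical state open. A different polymorph may share the melt's band, and crystals growing in a droplet can preserve its roundness. This is a known possibility, although its prevalence is uncertain.

**Question 2. Which measurement matters most now?**

She needs to probe order in the plume, collar and tablet surface separately, while wet, at successive times. Second harmonic generation suits a pure enantiomer because its crystals have no center of symmetry. She should verify narrow emission at half the laser wavelength, exclude residual salt with a Raman overlay, and vary the polarization over dark areas. Polarized microscopy or diffraction can serve instead.

**Question 3. When may she write "amorphous"?**

She may do so for a given place and time when no order is detected and the whole spectrum, including the C–H stretches, follows the melt. A result for the early plume says nothing certain about the later collar. Ordered material calls for repeat runs and powder diffraction, with the caveat that drying can alter it.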